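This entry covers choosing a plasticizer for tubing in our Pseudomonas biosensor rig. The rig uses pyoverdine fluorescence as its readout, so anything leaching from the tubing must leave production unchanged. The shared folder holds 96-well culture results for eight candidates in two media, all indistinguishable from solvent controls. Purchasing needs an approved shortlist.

Approving all eight now could put an inhibitor in the rig, because oxygen-limited wells may mask reduced production. Evidence for this is narrow, so check our strain.

1. Retest every candidate at its highest screened dose allowing normal growth, in flasks one-tenth full at 180 rpm, to improve aeration.
2. Run matched plates, with solvent controls and three biological replicates per format, to expose vessel effects.
3. Calculate treated/control ratios of blank-corrected fluorescence per OD, to account for growth.
4. Shortlist only candidates whose confidence intervals exclude meaningful change in both formats, since either could reveal interference.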